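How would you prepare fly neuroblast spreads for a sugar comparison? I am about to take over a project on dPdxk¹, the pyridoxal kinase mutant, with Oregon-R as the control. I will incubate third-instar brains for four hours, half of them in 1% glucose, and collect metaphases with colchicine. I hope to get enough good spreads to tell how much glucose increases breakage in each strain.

Most people would give every dish 10 µM colchicine for the last 90 minutes and assume equal arrest. In glucose, however, about two fifths of the mutant's mitotic cells keep spindles, and some reach anaphase. The mechanism is unknown, and you should not count on more colchicine or a longer exposure to fix it.

Run your usual treatment, look for anaphases, and immunostain parallel brains for tubulin to count surviving spindles. Include Oregon-R in glucose, because whether wild type resists under those conditions is unsettled.

For better arrest, use 1.7 mM tyrosine (0.31 mg/mL) for the whole four hours in every group. Expect it to roughly halve resistance. Glycine will not substitute. Pyridoxal phosphate also halves resistance, but it strongly suppresses sugar-induced breakage, so use it only for rescue controls.

Tyrosine has no detectable effect on breakage in glucose-treated mutants, though the evidence is thin. If you see no spindles, leave your protocol alone. If you see them, add tyrosine and confirm that breakage stays close to that in brains without it.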